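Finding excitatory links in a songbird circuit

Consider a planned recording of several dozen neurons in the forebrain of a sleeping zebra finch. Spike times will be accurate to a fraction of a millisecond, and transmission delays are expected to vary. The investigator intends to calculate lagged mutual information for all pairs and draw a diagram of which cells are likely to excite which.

An information score measures the strength of dependence without showing whether firing rises or falls. In simulated networks this is costly, because negatively correlated, largely unconnected pairs compete with synapses for the highest ranks. Restricting attention to positive pairs recovers several times more connections in random networks that fire sparsely and irregularly. A songbird circuit may differ, so the benefit must be checked.

Timing comes first, since an excitatory pair examined at an unsuitable lag may appear negative. Inspect cross-correlograms at about 1 ms resolution. Taking the sign at each pair's plausible positive peak is the first approach to try.

At that lag, form a two-by-two table of source and target states, coded 1 for firing and 0 for silence. Keep the pair when the determinant, n11·n00 − n10·n01, is positive. Power-transform the retained scores for minimum skewness. Then regress them on background, the product of the source's outgoing mean and the target's incoming mean over other pairs.

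Draw the diagram from the largest residuals, after confirming the procedure in simulations with comparable firing and delays.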